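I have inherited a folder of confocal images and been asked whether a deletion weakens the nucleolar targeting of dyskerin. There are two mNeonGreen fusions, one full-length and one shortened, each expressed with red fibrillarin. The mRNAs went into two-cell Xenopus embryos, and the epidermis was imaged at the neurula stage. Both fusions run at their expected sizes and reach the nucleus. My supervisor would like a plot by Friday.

The natural first move is to compare nucleolar enrichment between the two constructs. Is there any reason not to? I would hesitate with full-grown oocytes, where new dyskerin meets finished nucleoli and can fail to accumulate, probably because its sites are taken. But these mRNAs went into two-cell embryos, so the fusions were present while nucleoli formed. The ordinary comparison applies. I will outline nucleoli using fibrillarin, subtract background, divide nucleolar by nucleoplasmic intensity, and plot the deletion beside the full-length protein at similar expression levels. A lower ratio will indicate weaker targeting.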